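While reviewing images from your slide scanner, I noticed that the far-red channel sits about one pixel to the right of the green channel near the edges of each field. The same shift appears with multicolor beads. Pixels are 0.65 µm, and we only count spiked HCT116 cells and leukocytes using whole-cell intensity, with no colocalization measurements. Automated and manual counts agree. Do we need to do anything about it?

No, you can carry on as you are. One pixel is 0.65 µm, while leukocytes are roughly 7 to 12 µm across and HCT116 cells are usually a little larger. Nearly all of the far-red signal will still fall inside a whole-cell mask, and the agreement between automated and manual counts supports that.

Seeing the same shift with beads shows that it comes from the imaging system rather than your staining. A small offset near the field edges is most likely lateral chromatic aberration, where the optics magnify each color slightly differently. That usually reverses direction on opposite sides of the field. If yours is rightward on both sides, a slight filter offset may contribute, but neither matters for your counts at this size.

I'd save the bead images with the date, objective and filter sets, and note the offset in your QC record. That gives you a baseline to compare against after servicing or a change of optics. There is no need to rescan slides or reanalyze existing results.

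It would be worth revisiting if the shift grows to two or three pixels, if counts start to disagree near the field edges, or if you move to colocalization or small puncta. In that case, use the beads to fit an affine registration of far-red to green and apply it to each field before stitching, since sliding the whole image by one pixel would misalign the center. Until then, keep your current masks and thresholds.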